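Products that are never cleared can gradually take charge of a measurement. A platinum-nickel glucose electrode reads progressively lower on reuse, possibly because gluconate made in earlier scans stays on the nickel. A mildly negative hold between scans limits the decline. Readings are therefore comparable only if products have had similar chances to leave.

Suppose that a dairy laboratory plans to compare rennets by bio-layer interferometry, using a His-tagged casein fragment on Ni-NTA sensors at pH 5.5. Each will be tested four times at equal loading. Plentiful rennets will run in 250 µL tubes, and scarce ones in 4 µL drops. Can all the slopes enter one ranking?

These vessels give released material unequal chances to leave. Here that material is uncut substrate, freed by acid, and keeping it nearby is desirable. In tubes it should escape and add to apparent cleavage, while in drops it probably rebinds. Plentiful rennets would be flattered, however many replicates were run.

With other tagged substrates at this pH, net leaching essentially stops in drops, so run every rennet that way. Wash for 60 seconds in a tube, then 30 seconds in a fresh 4 µL drop, and replace that with enzyme. Before ranking the initial slopes, confirm with this substrate and buffer that enzyme-free drops give the expected level baseline.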